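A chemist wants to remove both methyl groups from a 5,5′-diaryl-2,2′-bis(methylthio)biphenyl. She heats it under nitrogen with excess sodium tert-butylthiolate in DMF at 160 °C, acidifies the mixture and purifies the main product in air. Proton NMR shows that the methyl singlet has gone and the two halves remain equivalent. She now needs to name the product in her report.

Which product should she consider first? The dibenzothiophene leads, because these conditions can expel one sulfur. Precedent is thin, so she must check.

Why are her observations insufficient? The dithiol, disulfide and dibenzothiophene are all symmetrical and lack SMe. A strongly deshielded, narrowly split bay proton would be an early sign of sulfur loss and closure.

What decides the assignment? She should count sulfurs by soft-ionization accurate mass before considering oxidation state. Losing 62.019 from the starting mass indicates dibenzothiophene, 30.047 indicates disulfide, and 28.031 indicates dithiol.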